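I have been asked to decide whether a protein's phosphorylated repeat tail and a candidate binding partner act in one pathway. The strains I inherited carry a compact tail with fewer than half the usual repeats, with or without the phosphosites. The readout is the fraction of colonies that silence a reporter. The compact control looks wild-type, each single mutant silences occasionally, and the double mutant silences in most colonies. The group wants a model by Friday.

My first thought is parallel pathways, but I should count the mutations. That double mutant has lost its phosphosites, its partner's function and most of its repeats, so it is a triple mutant. Repeat number could buffer the other two defects, and then a shared pathway would look strongly synergistic on this tail. The healthy control cannot exclude that. Nor would it help to show that the phosphosite mutant alone behaves alike at both lengths, since neither check involves the mutant partner.

I need a synthesized native-length array, substituted in every repeat and placed at the endogenous locus. Then I will score all eight combinations of length, site and partner in biological replicates.

At each length, with single-mutant frequencies a and b and negligible background, independence predicts a + b − ab and epistasis about max(a, b). These are close when silencing is rare, so I need confidence intervals.

The native-length result decides my model. Epistasis there supports one pathway, while persistent synergy makes separate contributions more plausible without proving them. On Friday I will present the construct design and leave the pathway open.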